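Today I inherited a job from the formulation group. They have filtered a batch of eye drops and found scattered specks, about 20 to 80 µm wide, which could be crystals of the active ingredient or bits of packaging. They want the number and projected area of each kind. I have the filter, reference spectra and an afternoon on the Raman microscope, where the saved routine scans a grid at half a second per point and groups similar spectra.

That routine worries me, since faint edge spectra would go unclassified and some specks would disappear entirely. I would probably understate number, and area even more. I need outlines from a darkfield picture, checked against fields I mark by hand. Each speck then gets one spectrum of roughly 20 s near its middle, matched to the references, and I tally counts and optical areas by material. The evidence comes from plastics and is mixed, so I will also run the grid on one field and see how much it recovers.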